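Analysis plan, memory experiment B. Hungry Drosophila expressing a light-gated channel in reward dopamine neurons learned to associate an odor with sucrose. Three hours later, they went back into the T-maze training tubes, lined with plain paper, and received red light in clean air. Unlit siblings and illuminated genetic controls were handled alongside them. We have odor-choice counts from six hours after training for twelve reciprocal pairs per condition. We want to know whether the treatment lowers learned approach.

The container matters when sugar itself is used to weaken memory. Sucrose works in housing-type agar vials without added odor, but leaves memory intact in maze tubes. Our treatment is artificial activation of reward dopamine neurons, which lacks that requirement, so we will analyze the maze data as usual.

For each set, we will subtract flies choosing the other odor from flies choosing the rewarded odor and divide by the total. Each reciprocal pair will be averaged into one replicate. We will report reduced memory expression if treated flies score reliably below both kinds of control.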